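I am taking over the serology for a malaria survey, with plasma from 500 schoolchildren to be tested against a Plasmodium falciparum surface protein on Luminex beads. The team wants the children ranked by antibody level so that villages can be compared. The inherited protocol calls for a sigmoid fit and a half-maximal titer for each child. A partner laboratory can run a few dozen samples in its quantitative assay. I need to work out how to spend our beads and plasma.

My biggest decision is which number represents a child. A half-maximal titer, or EC50, would stay the same if the entire curve shrank a hundredfold. For infected adults' plasma on anti-His-captured SARS-CoV-2 spike, plateaus vary by orders of magnitude, and that is probably why EC50 agrees so poorly with independent measurement. Single-dilution signal and area under the curve (AUC) agree well there. A parasite antigen in children may behave differently, so the partner's assay is best spent checking this.

First, I'll pick about 20 samples expected to range from weak to strong and send aliquots to the partner. I'll titrate them in duplicate through eight fourfold dilutions from 1/25. Every well will contain antigen-free beads to measure nonspecific binding. Every plate will carry a titrated positive pool to track drift and allow calibration against a reference standard.

Next, I'll overlay the curves without rescaling them. I want to see whether they reach different heights or slide sideways beneath one plateau. If the strong samples all meet a bead or detector ceiling, I'll first try diluting them further. I'll also look for a prozone, where excess antibody pushes down the most concentrated readings.

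Then I'll calculate three scores. The first is EC50. The second is AUC after subtracting empty-bead signal, over the same log-dilution range for every child. The third is log(antigen-bead signal / empty-bead signal) at 1/100, a dilution that works for spike and is my starting point here. After excluding poor fits and prozone-suppressed points, I'll compare each score with the partner's values by Spearman correlation.

The inherited EC50 remains appropriate if the curves share a plateau and mainly shift sideways, or if clean fits agree well. A signal score would give me ranks, without implying that twice the signal means twice the antibody.

I'll hold the main run until this comparison is done, and take the single-well score forward if it agrees well.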